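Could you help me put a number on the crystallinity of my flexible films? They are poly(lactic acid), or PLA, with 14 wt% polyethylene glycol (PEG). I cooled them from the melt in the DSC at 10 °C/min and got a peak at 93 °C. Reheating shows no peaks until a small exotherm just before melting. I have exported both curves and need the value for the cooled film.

Treat the cooled crystals as α, pending X-ray confirmation, since evidence covers few blends. PEG lets α form below 100 °C, and your exotherm can come from minor α′ growing unnoticed during reheating. Assuming α′ would multiply your answer by about 1.3.

Integrate the cooling curve from the melt against the liquid heat-capacity baseline, then divide by the PLA mass fraction. Divide this running enthalpy by Δhα = 45.7 + 0.74T − 0.0011T² J/g (T in °C) and report the maximum. Count reheating gains separately, as α′.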